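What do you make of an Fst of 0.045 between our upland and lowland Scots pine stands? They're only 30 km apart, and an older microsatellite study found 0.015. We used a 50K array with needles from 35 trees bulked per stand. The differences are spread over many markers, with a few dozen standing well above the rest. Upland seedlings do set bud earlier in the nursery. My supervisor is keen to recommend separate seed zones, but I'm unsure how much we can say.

I'd treat 0.045 as probably inflated and insufficient for separate seed zones. It is high for Scots pine stands so close together. Sampling only 35 trees, unequal DNA yields from bulked needles and array noise all add apparent differentiation, although microsatellites also tend to give lower Fst. Bulks may add a little more if rare shared alleles read as absent.

1. Check that your estimator corrects for sample size, which alone can add about 0.007 to 0.014.
2. Genotype the same trees individually, including the outliers, which could be noise or selection, and recalculate Fst. If money is short, compare three independent bulks per stand to estimate the random error, though this misses any bias they share.
3. Measure bud set by family from several stands per elevation, ideally in reciprocal plantings.

Earlier bud set is your better evidence, since pines can be locally adapted despite very low Fst. For now, you can recommend matching seed to elevation as a precaution.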